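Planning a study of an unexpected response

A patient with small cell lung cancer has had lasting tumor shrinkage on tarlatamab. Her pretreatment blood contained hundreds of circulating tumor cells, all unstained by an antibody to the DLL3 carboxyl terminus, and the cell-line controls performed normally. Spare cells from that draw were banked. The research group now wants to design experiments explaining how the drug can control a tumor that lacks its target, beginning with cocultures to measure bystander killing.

The antibody's carboxyl-terminal epitope is cytoplasmic, whereas tarlatamab binds extracellularly. Altered tail splicing could erase staining yet preserve drug binding, with controls looking normal throughout. The project's premise is therefore untested.

Record "cytoplasmic epitope not detected" and postpone the cocultures. Stain unpermeabilized banked cells with a validated extracellular antibody, and sequence the transcript's tail-encoding region beside a positively staining control. Surface signal with altered splicing suggests the target was present. Two negative stains with scant transcript support low expression in the sampled cells. Evidence for this mechanism remains slight, so test it directly.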